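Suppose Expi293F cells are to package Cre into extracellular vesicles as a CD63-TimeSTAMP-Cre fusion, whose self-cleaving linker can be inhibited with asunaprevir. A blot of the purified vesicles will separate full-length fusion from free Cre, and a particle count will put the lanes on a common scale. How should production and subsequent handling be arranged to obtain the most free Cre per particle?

Omit asunaprevir from transfection through purification. To see why, write free Cre per particle as L × (f + g), where L is total Cre per particle, f is the fraction cleaved at isolation, and g is the fraction cleaved afterwards.

Blocking and then washing sacrifices f in the hope of a large g. But g is effectively zero, even after three days at 37 °C, leaving L × f. The drug holds f near zero, whereas untreated cells yield partly cleaved cargo. So produce drug-free, and use the vesicles without a maturation step.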